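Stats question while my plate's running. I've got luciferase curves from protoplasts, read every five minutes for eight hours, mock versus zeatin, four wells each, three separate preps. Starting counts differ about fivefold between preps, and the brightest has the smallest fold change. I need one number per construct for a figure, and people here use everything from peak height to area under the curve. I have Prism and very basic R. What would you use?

I'd use the log2 ratio of zeatin to mock area under the curve, calculated within each prep. Area is less noisy than peak height, and the ratio cancels overall brightness differences.

1. Subtract the background from untransfected wells. If you have readings from before treatment, divide each well by its own baseline.
2. Run Prism's area under the curve analysis with each well as its own column and the baseline at zero. Use the same window throughout, with all eight hours as the default.
3. Average the four wells per treatment, divide zeatin by mock, and take log2.
4. Plot the three prep values and their mean. Your n is three, as the wells are technical replicates.
5. Test induction with a one-sample t test against zero. To compare constructs run in the same preps, use repeated-measures ANOVA matched by prep, with Dunnett's comparisons against your reference.

Keep the bright prep, but glance at its raw curves. A flat ceiling suggests detector saturation, which would justify repeating it. Otherwise, it may simply have higher basal activity and less room for induction. Check whether it rested longer after transfection, since an overnight rest can shrink fold change, probably through accumulated luciferase. Dividing by baseline won't undo that, so if the rests differed, repeat with a fixed one, trying about six hours first.

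If constructs differ mainly in timing, use time to half-maximum instead. Either way, a representative time course beside the summary will show what the single number leaves out.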